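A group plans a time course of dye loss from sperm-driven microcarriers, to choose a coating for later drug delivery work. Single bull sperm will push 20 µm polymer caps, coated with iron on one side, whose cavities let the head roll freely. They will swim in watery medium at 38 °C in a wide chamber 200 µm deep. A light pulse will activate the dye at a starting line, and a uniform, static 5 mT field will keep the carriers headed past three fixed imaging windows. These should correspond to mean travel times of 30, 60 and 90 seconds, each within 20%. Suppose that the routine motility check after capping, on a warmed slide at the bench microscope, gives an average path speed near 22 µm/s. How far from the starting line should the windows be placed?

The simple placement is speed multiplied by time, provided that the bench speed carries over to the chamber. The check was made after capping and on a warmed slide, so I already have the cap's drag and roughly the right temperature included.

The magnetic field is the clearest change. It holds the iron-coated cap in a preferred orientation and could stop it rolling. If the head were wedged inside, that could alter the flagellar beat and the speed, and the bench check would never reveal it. A roomy cavity frees the head only about its long axis, though, so I need to ask what happens to its sideways rocking. That motion carries the cap with it, and the field opposes it. Since a flagellum responds to how its base is held, speed could change even without any magnetic pull. My timing only holds between 22 / 1.2 ≈ 18.3 and 22 / 0.8 = 27.5 µm/s, which leaves little room.

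The direction and size of the change are experimental findings and cannot be reasoned out: a steering field this strong can raise the speed of capped bull sperm by roughly 60%, possibly by reshaping the beat. That has only narrow support, but switching the field on and off while following a few carriers in the chamber would show whether it happens here.

I would plan for about 35 µm/s and provisionally centre the windows at 1,050, 2,100 and 3,150 µm. Guided tracks can be helical, so the final positions should be 30, 60 and 90 seconds times the forward speed, taken as a marked distance divided by the mean crossing time at 5 mT. With that adjustment, I am reasonably sure of meeting the 20% tolerance.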